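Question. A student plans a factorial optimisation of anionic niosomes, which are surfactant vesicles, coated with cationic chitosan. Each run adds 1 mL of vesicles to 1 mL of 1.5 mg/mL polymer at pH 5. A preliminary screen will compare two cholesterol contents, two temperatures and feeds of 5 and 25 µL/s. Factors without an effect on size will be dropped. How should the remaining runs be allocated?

Model answer. Allocation relies on the screen, in which both feeds introduce particles gradually into a medium that inverts their charge. Old and new arrivals can then attract one another. If both levels allow ample time for this, an influential factor will look inert.

The feeds last 200 and 40 seconds, so positive, coated niosomes may bind incoming negative ones at either level. The student would drop rate and spend the remaining runs optimising aggregates. Liposomes coated with Eudragit S100 can show such a plateau at slow rates, probably for this reason, although it needs confirming for niosomes.

The first runs should therefore test whether the slow feeds merely aggregate alike. Compare replicates at 5 µL/s, at about 250 µL/s and with one swift injection into vigorously stirred excess chitosan, judging size and polydispersity against uncoated vesicles. Drop rate only if even the injection is no better. Reserve further runs for persistent aggregation, with chitosan at perhaps 1 and 2 mg/mL and all else constant. Both directions are needed, because too little permits clumping while more can increase size and polydispersity.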